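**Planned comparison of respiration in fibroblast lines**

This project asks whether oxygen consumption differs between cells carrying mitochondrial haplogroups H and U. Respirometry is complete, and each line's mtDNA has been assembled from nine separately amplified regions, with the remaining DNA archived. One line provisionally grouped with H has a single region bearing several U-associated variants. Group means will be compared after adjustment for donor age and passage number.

That line's group will be settled before modelling. Confirming only its U-like region could leave it misclassified, because the eight H-like regions might originate from another culture.

Fresh PCRs from archived DNA will therefore cover the full U-like region, overlaps included, and at least one other region that separates H from U. If both read as H, we will substitute the new region whole. If both read as U, we will resequence the complete genome and regroup the line. Continued disagreement will suspend its inclusion while we investigate contamination and nuclear copies.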